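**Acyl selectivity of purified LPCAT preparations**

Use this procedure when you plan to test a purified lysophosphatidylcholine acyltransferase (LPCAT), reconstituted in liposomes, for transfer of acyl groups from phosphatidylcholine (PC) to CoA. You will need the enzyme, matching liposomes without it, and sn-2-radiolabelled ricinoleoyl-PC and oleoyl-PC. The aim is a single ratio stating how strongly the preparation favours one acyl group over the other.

1. **Offer the two PCs in equal molar amounts, with CoA.** Run the liposomes without LPCAT alongside to measure background release.
2. **Extract with acetic acid and chloroform/methanol, and discard nothing.** In yeast microsomes, Arabidopsis LPCAT2 yields oleate mainly as acyl-CoA but ricinoleate almost wholly as free acid, even with an acyl-CoA trap. Counting acyl-CoA alone reverses the apparent preference there. Host thioesterases are the likely cause, so purified enzyme might differ and needs its own check.
3. **Count each free acid from the chloroform.** Separate by thin-layer chromatography first, because unreacted PC also carries label.
4. **Wash the aqueous phase and protein with chloroform.** This removes stray labelled lipid. Then saponify, acidify, extract, separate and count their fatty acids, which represent acyl-CoA.
5. **Subtract background and calculate ricinoleate over oleate twice.** Use acyl-CoA alone, then acyl-CoA plus free acid, since the sum captures release in either form.
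6. **Compare the ratios.** A clear gap shows that acyl-CoA alone misstates selectivity. In that event, record the summed ratio and process both phases in all later runs.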